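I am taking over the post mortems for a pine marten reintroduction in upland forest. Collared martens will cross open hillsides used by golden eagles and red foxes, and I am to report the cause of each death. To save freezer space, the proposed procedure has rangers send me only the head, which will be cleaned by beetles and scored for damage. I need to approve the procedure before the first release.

Sending only the head means throwing away the shoulders and most of the neck. In captive Arctic foxes, that is where some golden eagle kills carry their punctures, with none in the skull. Some of those eagle-killed foxes also have feathers in the mouth, and beetle cleaning could destroy anything like that.

Neither sign has been established in martens. Still, under this procedure I could never find out, and I might report too few eagle kills.

I need all the remains, collected quickly, with photographs of tracks. At the bench I'll record whether the jaws are closed, open them, and put any feathers in their own envelope for identification. Then I'll inspect the skull and peel the skin from the nape and shoulders to look for holes and damaged tissue.

A feather will send me looking for more evidence, but it can't name the killer. Nor will an unmarked, well-eaten body exclude an eagle. My verdicts will rest on injuries, tracks and any camera images. I'm returning the procedure with "head" changed to "entire carcass".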